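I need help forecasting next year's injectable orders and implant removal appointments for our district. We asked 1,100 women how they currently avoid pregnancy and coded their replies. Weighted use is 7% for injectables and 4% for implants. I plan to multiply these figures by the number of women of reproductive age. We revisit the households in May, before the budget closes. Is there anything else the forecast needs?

Recheck those two percentages before multiplying, because they include only volunteered use. Women leave even clinic methods unmentioned, and asking by name can double implant and injectable reports in some settings. Findings are inconsistent across settings, so measure your own gap instead of borrowing a multiplier.

In May, ask the open question about the past month. Then describe each remaining method and ask every woman about it for that same month, whatever she first answered. Keep the two responses separate.

Do not limit the prompts to withdrawal and periodic abstinence. Modern gains can be as large as traditional gains when all methods are tallied, and are generally larger when women are classified by their most effective method.

Calculate weighted use of each method by site, before and after prompting. Since extra reports may include errors, investigate big jumps by comparing interviewers and requesting injection or insertion dates.

Finally, multiply both estimates by your population and budget for both scenarios. Allow four doses per user-year for three-month injectables, and use insertion dates to anticipate scheduled removals.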